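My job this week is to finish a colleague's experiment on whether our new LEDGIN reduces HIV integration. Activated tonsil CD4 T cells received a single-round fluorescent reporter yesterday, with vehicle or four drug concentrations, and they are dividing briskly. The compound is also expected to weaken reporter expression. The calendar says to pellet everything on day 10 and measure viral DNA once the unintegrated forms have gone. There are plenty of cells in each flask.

I should sample sooner. Expressing cells appear to get outgrown while silent proviruses stay, so by day 10 the controls may have lost enough copies to hide or reverse the inhibition. I will measure integrated copies per cell by Alu-LTR qPCR on day 3, which excludes unintegrated DNA, and fit those values relative to vehicle. The outgrowth is inferred from few donors, so I will check by repeating on day 7. If the day 7/day 3 ratio rises with dose, late counts reflect persistence and understate the drug's effect.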